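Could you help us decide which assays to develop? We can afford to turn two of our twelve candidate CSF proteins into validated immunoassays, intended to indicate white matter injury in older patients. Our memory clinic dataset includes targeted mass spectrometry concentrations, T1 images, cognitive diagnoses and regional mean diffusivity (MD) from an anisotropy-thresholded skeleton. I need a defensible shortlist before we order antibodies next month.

The natural first move is to pick the two strongest protein–MD associations. That could spend your budget on indirect measures of ventricle size. Enlarged ventricles may dilute a protein and also inflate MD through fluid contamination, despite thresholding or correction for white matter volume.

Build the shortlist this way instead.

First, obtain total ventricular and intracranial volumes. Fit ventricular volume ~ intracranial volume, standardize the residual as V, and inspect its relationship with every candidate and regional MD.

Next, standardize the concentrations and fit MD ~ protein + age + sex for each candidate and region. Refit with V on the same patients. This step matters most, because candidates may weaken unequally and change places.

Tabulate both coefficients with confidence intervals and calculate attenuation as 1 − (coefficient after / coefficient before). Favor candidates whose adjusted slopes remain sizable and reasonably precise, including when cognitively impaired patients are excluded.

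Keep strongly attenuated candidates in reserve, since adjustment can remove real neurodegeneration and the mechanism remains unproven. Before ordering, probe close decisions with eroded masks for contamination and reference-protein normalization for dilution.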